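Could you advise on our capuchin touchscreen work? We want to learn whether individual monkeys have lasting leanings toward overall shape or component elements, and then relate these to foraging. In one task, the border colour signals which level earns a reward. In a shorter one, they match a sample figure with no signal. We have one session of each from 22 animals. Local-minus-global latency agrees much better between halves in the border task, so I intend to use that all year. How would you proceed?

Each latency score combines an animal's lasting leaning, its state that day and trial noise. Both halves of a session share the first two, so close agreement cannot show that a score will last.

In people, instructed-level bias retests at only about 0.3-0.4 despite good internal agreement, whereas undirected matching can approach 0.7, even using latencies. The matching evidence is limited, and neither figure can be assumed for monkeys, but your ranking could be backwards.

Keep both tasks and repeat them a week or more apart. First check border-task accuracy in every level-by-congruence cell, since values under 0.6 may mean an animal follows the wrong level.

Next, correct each half-to-half correlation h using R = 2h/(1+h). Estimate stability as the between-session correlation divided by √(R₁R₂), and resample monkeys for intervals. With 22 animals and few trials, matching's low h sets no useful upper limit, even corrected.

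Choose on agreement across days. If matching repeats at least as well as its halves agree, give it more trials. Finally, correlate the tasks before assuming they measure the same leaning.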